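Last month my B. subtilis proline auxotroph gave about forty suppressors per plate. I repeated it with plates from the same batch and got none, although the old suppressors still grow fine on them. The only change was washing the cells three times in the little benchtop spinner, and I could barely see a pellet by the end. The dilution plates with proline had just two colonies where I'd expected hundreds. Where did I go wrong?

You most likely lost the cells during the washes. The vanishing pellet and the dilution plates agree: you plated roughly a hundredth of the usual number, so forty suppressors would become zero or one.

Next time, spin at about 8,000 × g for 3 minutes in a proper microcentrifuge, since mini spinners often manage only 2,000 × g. Point the hinge outwards to locate the pellet, and pipette off the liquid, leaving about 50 µl. One or two washes will do. Use room temperature minimal salts and plate promptly, because B. subtilis can lyse in water, when chilled or when left unaerated.

Plate dilutions on proline before and after washing, and include an unwashed selection plate. If the pellet looks good but counts still fall, suspect lysis and wash in growth medium lacking proline.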